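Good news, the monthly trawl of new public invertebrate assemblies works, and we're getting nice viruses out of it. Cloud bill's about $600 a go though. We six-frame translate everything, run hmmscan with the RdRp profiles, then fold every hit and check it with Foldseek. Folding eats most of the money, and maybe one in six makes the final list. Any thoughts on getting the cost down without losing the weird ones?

You may be paying to fold reverse transcriptases (RTs), so tally last month's rejects by profile. The alignments behind Pfam's PF05919 and PF00680 have included RTs, which tighter E-values won't reliably remove. If those dominate, use a tree to split each alignment into RdRp and RT profiles, and drop hits scoring clearly higher against RT.

Then fold only the ambiguous hits. Accept strong RdRp calls with intact A, B and C motifs using palm_annot, and discard only convincing host proteins or RTs. Keep near ties and anything unmatched or with odd or permuted motifs, since that's where the weird ones are.

Cluster the remainder at about 70% identity and fold one representative, trimmed to the polymerase region with generous margins. Cache results between months. ProstT5 lets Foldseek search straight from sequence, so try that first and reserve folding, on spot instances, for unresolved cases. Switching to hmmsearch with a fixed -Z should save a little more.

Before committing, replay last month's run and check that your strangest keepers survive. Keep folding a random 2 to 5% of rejects to catch losses.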